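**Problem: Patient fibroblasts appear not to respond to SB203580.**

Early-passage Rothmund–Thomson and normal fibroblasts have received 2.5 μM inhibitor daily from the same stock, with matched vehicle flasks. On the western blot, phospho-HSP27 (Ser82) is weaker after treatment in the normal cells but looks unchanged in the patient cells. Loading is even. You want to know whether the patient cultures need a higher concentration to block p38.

**Likely cause:** The drug may already be working. Ser82 is a target of several kinases, and Rothmund–Thomson fibroblasts can keep it phosphorylated when p38 is inactive. A response in normal cells does not make the marker reliable in patient cells.

**Action:** Hold the concentration steady. Rerun each vehicle and drug pair, separating proteins well at 45–50 kDa, and blot for total MK2, which p38 acts on directly. The slower member of its doublet is the activated form.

- If treatment eliminates the slower band and spares the faster one, p38 is inhibited. The leftover HSP27 signal is no reason to add more drug.
- If the slower band persists, examine the inhibitor and how it was given.
- If vehicle shows no doublet, draw no conclusion. Find the shifted position with anisomycin-treated cells (30 μM, 45 minutes) and verify it with phosphatase.

**Caution:** Phospho-p38 cannot settle this, because inhibited p38 can still be phosphorylated. The HSP27 behavior rests on sparse evidence and remains unexplained, so compare it with MK2 in each strain you use.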